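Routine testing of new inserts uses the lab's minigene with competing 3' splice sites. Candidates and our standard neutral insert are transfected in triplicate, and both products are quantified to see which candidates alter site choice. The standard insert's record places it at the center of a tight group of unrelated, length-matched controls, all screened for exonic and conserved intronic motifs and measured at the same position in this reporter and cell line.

1. **Use the standard insert as the baseline.** A lone control misleads when it carries an unnoticed intronic element that suppresses the proximal site. Ours has been screened for those elements and agrees with unrelated controls under these conditions, so no new panel is needed.
2. **Calculate distal / (distal + proximal).** This fraction expresses site choice independently of total signal.
3. **Compare each candidate with the standard by a t test at p below 0.01.** Since the reference is sound, a matching candidate can be reported as having no detectable effect in this reporter.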